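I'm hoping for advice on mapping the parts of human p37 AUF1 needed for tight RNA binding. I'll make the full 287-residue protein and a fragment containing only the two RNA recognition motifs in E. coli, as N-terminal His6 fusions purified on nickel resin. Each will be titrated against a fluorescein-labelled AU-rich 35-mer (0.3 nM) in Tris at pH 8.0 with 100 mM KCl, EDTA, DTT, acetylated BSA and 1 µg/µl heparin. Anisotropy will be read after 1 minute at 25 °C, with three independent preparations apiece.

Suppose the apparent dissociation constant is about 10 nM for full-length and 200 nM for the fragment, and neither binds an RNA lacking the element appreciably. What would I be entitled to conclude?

I'll follow the protein from the bacteria to the fitted constant. It leaves the nickel column still carrying its tag, which could in principle add RNA contacts or obstruct them. At pH 8.0, though, histidines are almost entirely uncharged, EDTA removes metal that might bridge tags, and salt and heparin suppress weak electrostatic binding. The tag sits closer to the first motif in the fragment, but it would have to affect the two constructs differently by twentyfold to explain the result. I think that is unlikely.

Next, some of the protein I count could be misfolded, clipped or occupied by bacterial RNA. To erase the difference, the fragment would need to be only about 5% as active as the full-length protein in all three preparations. These motifs usually fold well independently, so with intact domain boundaries I would expect a much smaller error.

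In the tube, protein partitions between the probe and a large excess of heparin, making both constants conditional on that competitor. A false difference would require the fragment to be sequestered far more strongly, yet the full-length protein contains the same motifs plus a basic C-terminal region. I would expect it to bind heparin at least as well. The 0.3 nM probe barely depletes either protein, and a minute is reasonable for this sort of rapidly exchanging interaction. The smaller complex may give a lower anisotropy plateau, which fitting each plateau separately accommodates.

I would conclude that the two motifs suffice for selective recognition of the AU-rich RNA, but that sequences outside them are needed for full affinity. They contribute about twentyfold in this buffer, or roughly 1.8 kcal/mol of apparent binding energy. I could not say which flank matters, or whether it acts through RNA contacts, dimerisation or stabilising the motifs. Separate N-terminal and C-terminal deletions would be my next step.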